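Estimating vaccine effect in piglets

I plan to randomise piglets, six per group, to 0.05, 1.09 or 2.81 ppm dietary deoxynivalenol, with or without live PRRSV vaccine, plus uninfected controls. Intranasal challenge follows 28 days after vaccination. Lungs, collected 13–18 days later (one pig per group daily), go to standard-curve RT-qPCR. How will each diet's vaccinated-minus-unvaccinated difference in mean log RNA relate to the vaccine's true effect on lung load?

Your lung loads may well fall between days 13 and 18, but taking one pig per group daily gives every group the same schedule. A shared decline in log load therefore cancels. If vaccination speeds clearance, the difference represents its average effect over that window.

Standard-curve RT-qPCR is built around clean, uniform RNA solutions, and relies on a representative aliquot containing the intended target. Lung is less obliging because PRRSV infection is patchy. With consistent sampling sites and tissue input, however, this mainly adds scatter, and shared proportional extraction losses cancel on the log scale.

The target could also include live vaccine RNA. It would have to equal the remaining challenge RNA to hide 0.3 log10 of protection. By 41–46 days after vaccination, persistence is mainly lymphoid, so it is probably a minor contributor in lung unless protection is nearly complete.

Each diet's difference should therefore be an approximately unbiased estimate of the vaccine's true effect on mean log lung RNA over days 13–18, provided loads remain quantifiable. With six pigs per group, it could fall noticeably on either side. Include necropsy day as a block, and report each difference with its confidence interval.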